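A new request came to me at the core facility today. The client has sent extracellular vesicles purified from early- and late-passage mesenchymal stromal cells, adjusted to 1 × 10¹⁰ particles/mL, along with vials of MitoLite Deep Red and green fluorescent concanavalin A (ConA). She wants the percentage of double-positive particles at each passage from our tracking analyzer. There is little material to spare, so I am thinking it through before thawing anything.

I must keep ConA out until MitoLite has had time to stain. Distinct targets are no guarantee of compatibility, and a combined addition could leave me almost nothing red to count. My schedule will be MitoLite at time zero, ConA at sixty minutes without a wash, and reading at about two hours. Since the ideal delay is unestablished, I will spend some material on matching one-dye controls. Each channel's fluorescent-to-scatter ratio should stay near its control value. If it falls further than replicates vary, I will extend the delay or cut the ConA.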